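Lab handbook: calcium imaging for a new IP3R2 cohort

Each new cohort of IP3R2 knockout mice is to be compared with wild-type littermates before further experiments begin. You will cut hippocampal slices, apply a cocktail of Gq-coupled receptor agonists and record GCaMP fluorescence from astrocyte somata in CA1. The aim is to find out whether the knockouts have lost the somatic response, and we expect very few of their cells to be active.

How much calcium signal survives IP3R2 deletion depends on the preparation. In young adult ventral tegmental area slices, norepinephrine can evoke a smaller, sustained rise in most knockout somata, which makes counts misleading. Results there vary between labs, so that work requires checking wild types and then comparing size and shape. This assay measures hippocampal somata given a Gq cocktail, a response known to be almost abolished in knockouts, so ordinary counting is appropriate.

1. Use the same drug timing and imaging settings for both genotypes, so that handling cannot explain a difference.
2. Choose somata without looking at their responses, so that inactive cells are included.
3. Verify that the wild types respond, since a failed drug delivery also gives flat traces.
4. Count somata that rise four standard deviations above their pre-drug mean, so that one threshold serves for every cell.
5. Restrict the claim to somata, because processes retain some activity.

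Report the percentage responding, and accept nearly silent knockouts as showing the expected loss.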